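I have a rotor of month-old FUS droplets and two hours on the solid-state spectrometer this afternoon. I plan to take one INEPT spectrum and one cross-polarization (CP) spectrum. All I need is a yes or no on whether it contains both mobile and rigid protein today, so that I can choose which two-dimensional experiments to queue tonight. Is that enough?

A hasty reading would take strong INEPT to mean that there is no solid, but your CP spectrum tests for solid directly. Your plan is enough.

The trouble with these signals comes when they are used to infer amounts or the progress of aging. In droplets of a FUS fragment, INEPT grows over weeks even though solid has accumulated, so a fit that trades one signal against the other can mislead. Reports from different labs conflict, and anyone following a time course should check their own sample and fit the signals separately. You are asking only what is present today, and that answer does not depend on how either signal got there.

Set up both experiments as usual, at the temperature and spinning rate you will use tonight. Confirm that the peaks stand clearly above noise and belong to protein rather than buffer or any supporting gel. Protein peaks in INEPT show mobile material, and protein peaks in CP show rigid material. If you see both, answer yes and queue both kinds of two-dimensional experiment.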